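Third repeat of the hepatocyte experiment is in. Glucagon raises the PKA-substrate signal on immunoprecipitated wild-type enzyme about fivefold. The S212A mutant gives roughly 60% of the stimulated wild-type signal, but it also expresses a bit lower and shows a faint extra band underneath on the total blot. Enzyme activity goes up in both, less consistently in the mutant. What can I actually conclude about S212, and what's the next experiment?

You can conclude that S212 is not required for all of the glucagon-induced PKA-substrate signal, or for at least some activation. It may be one of several sites, but you haven't yet shown that it is phosphorylated. The antibody can detect several basic sites on one protein, including partial motifs, so losing one real site may only weaken the band. Lower expression could also explain much of the drop: if mutant recovery is 70% of wild type, 60% signal becomes about 86% per unit of protein. The less consistent activation isn't yet evidence of a regulatory defect.

First, requantify all three experiments from unsaturated images, dividing the phospho signal by full-length enzyme in the same immunoprecipitate. Compare the stimulated-minus-basal difference between mutant and wild type, and normalize activity to enzyme amount too. A consistent remaining deficit would support a contribution from S212, although motif antibodies don't report all sites equally.

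The faint lower band is most likely a degradation product, suggesting that the mutant is slightly less stable, or a less phosphorylated form. Treat a sample with lambda phosphatase. If the bands merge, the difference is phosphorylation. If they persist, suspect clipping, and see whether lysis directly in hot SDS removes the lower band, which would place the damage after lysis.

The next experiment I'd do is mass spectrometry on immunoprecipitated wild type and S212A, with and without glucagon, at your established dose and time, ideally in triplicate. Adjust the vector dose to match expression, and split each preparation for blotting and activity, keeping phosphatase inhibitors present. This tests S212 directly and can identify the remaining sites. Ask the facility whether trypsin gives a usable S212 peptide, since it often cuts PKA motifs into very short fragments. If MS isn't available, mutate the next best PKA sites, including partial matches, alone and with S212A, and compare them on a Phos-tag gel. Either way, combine substitutions until the induced motif signal reaches background, and check that the combined mutant retains basal activity before interpreting any loss of activation.

Measure activity at a substrate concentration near or below Km as well as at saturation. Phosphorylation often changes substrate affinity, so a saturating assay could hide a real S212 effect.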